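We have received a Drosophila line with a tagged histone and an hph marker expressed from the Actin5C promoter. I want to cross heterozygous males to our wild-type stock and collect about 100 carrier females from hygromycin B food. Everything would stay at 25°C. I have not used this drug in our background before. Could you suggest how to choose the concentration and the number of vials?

Keep the vials at 25°C and run an ordinary dose titration. Hygromycin selection can need repeated heat shocks when hph is driven by Hsp70, whose uninduced expression may be too weak to protect carriers. Your marker uses Actin5C, a constitutive promoter, so warming should add stress without improving resistance.

Dry 8 mL of food per vial overnight, poke about 20 holes, and add 160 µL of aqueous drug at 50 times the final concentration. Allow 48 hours for soaking. Prepare several doses and a vehicle control, with four vials each for your cross and for wild type alone. Add three pairs per vial, remove them after a week, and count adults through day 21.

Choose the lowest concentration that kills all wild type while your cross gives about half its vehicle yield. Check by PCR that the survivors are carriers.

Each vial should supply one quarter of the vehicle yield as carrier females, multiplied by the fraction of carriers surviving the drug. Divide 100 by that figure and add spares for missed virgins.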